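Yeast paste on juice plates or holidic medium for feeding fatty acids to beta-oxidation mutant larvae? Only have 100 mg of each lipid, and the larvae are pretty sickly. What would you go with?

I'd go with yeast paste. It takes very little lipid, and sickly larvae do much better on yeast than on holidic medium, which slows even wild type.

- Use heat-killed yeast so it can't metabolise the fatty acids first.
- Try 0.1, 0.5 and 2 mg of lipid per 200 mg of paste. Three plates at each dose use about 8 mg per feeding, so pilot with one plate each.
- Dissolve the lipid in ethanol, mix it into the dry yeast and let the solvent evaporate before adding water. Treat control yeast with ethanol too.
- Put 20 to 30 first instars on each small plate, keep it humid and replace the paste every day or two. A little blue dye confirms they're eating.
- Run wild type alongside, since fatty acids the mutants can't oxidise may be selectively toxic.
- Check your juice agar for nipagin (Tegosept), a preservative that can stress mitochondria and might mask a pure lipid's benefit in your mutants. If it's there, compare one dose against control paste on fresh plates with and without it, in both genotypes, watching for mould.

Holidic medium is better if you need to exclude a fatty acid or define the lipid background, because yeast brings its own. In that case, rear on yeast and transfer to 1 ml portions for 24 to 48 hours.

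Aliquot your stocks into glass at -20°C, under nitrogen if they're unsaturated, so the 100 mg stays usable.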